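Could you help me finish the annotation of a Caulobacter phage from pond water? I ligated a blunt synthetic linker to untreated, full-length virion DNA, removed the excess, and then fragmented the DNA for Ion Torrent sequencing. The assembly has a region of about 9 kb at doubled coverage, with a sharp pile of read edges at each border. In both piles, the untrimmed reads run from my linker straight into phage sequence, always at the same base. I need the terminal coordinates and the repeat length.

You can use those two positions. Read piles mislead when the outermost DNA is underrepresented in a fragment library, because the surviving fragments stop short and pull the coverage boundary in with them. An untagged Ion Torrent library can miss an end by something like 75 bp, which would call for run-off Sanger sequencing.

Your linker went onto the intact molecules before fragmentation. A fragment that later lost its terminal bases would have lost the linker too. Reads crossing from linker into phage therefore contain the original end, and you have them on both sides.

I would proceed as follows.

1. Select the linker-bearing reads, trim the linker precisely, and map the remainder.
2. Record the first phage base after the linker at each border.
3. Calculate the repeat length as the right coordinate minus the left coordinate plus one.
4. Rearrange the assembly into a linear genome with a full repeat at each end.

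Report the coordinates as determined from linker junctions. They need no outward allowance or further sequencing.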